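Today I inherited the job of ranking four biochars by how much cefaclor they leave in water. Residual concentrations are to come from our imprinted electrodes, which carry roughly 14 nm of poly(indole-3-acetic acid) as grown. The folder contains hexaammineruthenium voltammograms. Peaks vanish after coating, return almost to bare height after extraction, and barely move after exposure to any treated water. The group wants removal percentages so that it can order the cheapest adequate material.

I cannot call those unchanged peaks complete removal. The emptied film hardly impedes hexaammineruthenium, so cefaclor could bind without registering. The initial blocking only describes the thicker, tighter layer that existed before extraction.

I need new measurements with a probe that stays partly obstructed. For this anionic polymer, I will try 10 mM ferricyanide in pH 7.4 phosphate. After 30 minutes of stirred extraction in 0.1 M NaOH, I want partial recovery, giving I₀. If ferricyanide also recovers fully, I will suspect damage. Support for this choice is limited, so a known cefaclor standard must first give a clearly larger drop on imprinted films than on non-imprinted ones.

Each fresh film then gets about 30 minutes in stirred, probe-free solution, between identical water rinses, before I read I. I will calibrate (I₀ − I)/I₀ against log concentration over 10–1000 nM on both film types. Drug-free biochar leachates and spikes will reveal fouling and poor recovery. Only then will I calculate removal as 100 × (1 − residual concentration/starting concentration).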